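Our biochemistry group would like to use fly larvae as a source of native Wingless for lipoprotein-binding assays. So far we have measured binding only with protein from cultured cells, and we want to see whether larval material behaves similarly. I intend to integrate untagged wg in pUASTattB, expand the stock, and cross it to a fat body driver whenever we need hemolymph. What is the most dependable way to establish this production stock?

UAS transgenes can be weakly expressed without Gal4, because their minimal hsp70 promoter has basal activity. That probably explains why untagged Wg in pUASTattB can kill injected animals, as can Wnt2, Wnt4, Wnt6 and Wnt10.

Build your stock from the beginning in an attB vector with a gypsy insulator on each side of the UAS cassette. This can deliver founders where repeated injections, reduced DNA and colder rearing fail. Other labs have obtained functional Wg stocks without insulation, so test your own case: follow a first batch and a GFP control to adulthood, expanding only if survival is normal.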